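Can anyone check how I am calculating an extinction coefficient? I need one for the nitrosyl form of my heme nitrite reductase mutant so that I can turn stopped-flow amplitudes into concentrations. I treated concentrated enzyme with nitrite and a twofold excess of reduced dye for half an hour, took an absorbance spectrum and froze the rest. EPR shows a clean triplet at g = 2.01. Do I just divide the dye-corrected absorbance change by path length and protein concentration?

A partly filled sample gives the same triplet as a full one. With so little reductant, a mutant that releases NO may be only one-third to one-half occupied, making your coefficient two- to threefold too small. After your reduction, add around 30 equivalents of DEANO, whose released NO forces the binding equilibrium back. Keep the sample sealed and anaerobic until the heme spectrum stops changing, roughly another hour, since proximal ligand loss appears to limit formation. Complete filling is not guaranteed, so count spins against Cu-EDTA and use Δε = ΔA/(path length × spin concentration).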